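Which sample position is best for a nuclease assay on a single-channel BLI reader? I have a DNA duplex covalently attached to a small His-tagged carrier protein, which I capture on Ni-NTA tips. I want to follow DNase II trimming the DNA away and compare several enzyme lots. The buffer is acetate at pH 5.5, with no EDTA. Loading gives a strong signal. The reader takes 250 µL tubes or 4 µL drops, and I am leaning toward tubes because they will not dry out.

Use drops for the last wash and the digestion. Although your enzyme cuts DNA, your anchor is still a His tag in acid. In a tube, whole conjugate will slip off the nickel, perhaps by a few percent a minute, and look like nuclease activity. With only 4 µL around the tip, expect net leakage to all but cease, most likely through recapture of the tag. Freed DNA carries no tag, so digestion still registers.

Once the tip is loaded, rinse it in a tube for 60 seconds and ignore the moderate downward slope. Give it 30 seconds in a fresh buffer drop so that the position jump settles and the baseline levels. Swap in 4 µL of enzyme in identical buffer, and take the initial linear decline, trying 2 to 10 seconds. Correct only with a blank run in a drop, since the tube slope would overcorrect.

This behavior is known from brief runs with protein substrates, so test your conjugate without enzyme for the full reading time. Stay below about five minutes per drop, and change the capture chemistry if that blank keeps falling.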